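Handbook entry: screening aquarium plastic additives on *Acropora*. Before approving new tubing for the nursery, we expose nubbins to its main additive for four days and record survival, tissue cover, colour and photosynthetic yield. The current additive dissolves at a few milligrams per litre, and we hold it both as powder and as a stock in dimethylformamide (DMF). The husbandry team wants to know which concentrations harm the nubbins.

1. Start from the powder. Below the customary 100 µL/L, DMF can make *Montipora digitata* eject digestive filaments while all four routine readings stay normal.
2. Stir an excess in seawater, in glass, for at least 48 h at test temperature. Settle for an hour, pipette off the central 80% and dilute. This avoids solvent stress.
3. If DMF is essential, aim for 6 µL/L or less and compare filament ejection in solvent and seawater controls under a stereomicroscope, since *Acropora* may respond differently. Extra ejection means possible confounding, so reduce the solvent.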